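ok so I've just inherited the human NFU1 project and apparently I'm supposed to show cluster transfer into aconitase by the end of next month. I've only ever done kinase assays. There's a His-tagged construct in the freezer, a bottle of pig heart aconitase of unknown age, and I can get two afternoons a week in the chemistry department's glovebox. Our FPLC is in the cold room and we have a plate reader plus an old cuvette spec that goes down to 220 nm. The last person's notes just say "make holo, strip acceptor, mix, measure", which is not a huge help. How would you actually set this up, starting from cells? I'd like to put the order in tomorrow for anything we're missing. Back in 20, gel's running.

I'd chemically reconstitute NFU1, mix it with apo-aconitase in the glovebox, and follow the return of activity at 240 nm on your cuvette spec. The old aconitase is your biggest risk, so test it first: activate some anaerobically with 5 mM DTT and 0.5 mM ferrous iron for 30 minutes, then assay as below.

Tomorrow, order ferrous ammonium sulfate, sodium sulfide, DTT, EDTA, potassium ferricyanide, DL-isocitrate, ferrozine, nickel resin, PD-10 columns and septum-capped quartz cuvettes. Add an ACO2 expression plasmid as your fallback, since commercial aconitase is often crude.

- In week one, express NFU1 in 2 L of BL21(DE3) with 0.3 mM IPTG overnight at 18 °C. Purify in air by nickel and gel filtration into 50 mM Tris pH 8, 150 mM NaCl. Leave degassed buffers and plastics in the box ahead of time.
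- In week two, make holo protein in the box. Reduce 100 µM NFU1 with 5 mM DTT for 30 minutes, slowly add four equivalents each of iron and sulfide, wait two hours and desalt. Expect brown protein with a shoulder near 400 nm and about two irons per monomer. Black means iron sulfide, so spin it out and add less next time. Freeze airtight aliquots.
- In week three, strip aconitase on ice for about five minutes with a 50-fold excess of EDTA and a 20-fold excess of ferricyanide. Desalt promptly, then reduce with 5 mM DTT in the box.
- In week four, mix 4 µM apo-aconitase with 8 µM holo NFU1 dimer and 1 mM DTT. At intervals over an hour, dilute samples 20-fold into 20 mM isocitrate in Tris pH 8, seal and read immediately (cis-aconitate, 3.6 mM⁻¹ cm⁻¹).

Run each protein alone, apo NFU1 with acceptor, and chemically reconstituted aconitase as your 100% value. The convincing control is equivalent free iron and sulfide: a little EDTA should suppress that activation while largely sparing direct transfer. Keep the remaining weeks for repeats.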